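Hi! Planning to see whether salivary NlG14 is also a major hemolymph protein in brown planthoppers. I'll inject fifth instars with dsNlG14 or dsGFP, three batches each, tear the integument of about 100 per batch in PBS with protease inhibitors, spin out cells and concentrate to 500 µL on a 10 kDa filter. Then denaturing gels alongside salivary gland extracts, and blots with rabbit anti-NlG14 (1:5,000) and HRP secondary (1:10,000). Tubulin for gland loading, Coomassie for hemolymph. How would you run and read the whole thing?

If I imagine wrongly calling NlG14 absent despite good controls, I first suspect sensitivity. But a major protein from 100 insects in 500 µL should be easy to detect with an antibody that works on glands. Missing traces wouldn't change the answer.

Could it have escaped through the concentrator? Coomassie would still show the large proteins, and the gland extract bypasses that step. A small protein near the cutoff can partly leak, but hiding a major one would require nearly complete loss. That seems unlikely, and saving input and filtrate lets me check.

Working back from a false positive, I reach the tearing: damaged glands could release NlG14, which would also fall with RNAi. That could give a faint band, but tiny glands are unlikely to supply a major share of the collected protein.

I'd go ahead, collecting roughly three days after injection, working cold and tearing gently, away from the glands, without squeezing. I'd run equal hemolymph protein loads beside a gland dilution series on a high-percentage gel, transfer to a 0.2 µm membrane and use your antibody dilutions. First I'd confirm that the gland band falls with dsNlG14 relative to tubulin. With comparable Coomassie lanes, an absent or faint hemolymph band then means NlG14 isn't a major hemolymph protein, though traces may circulate. A strong, matching band that falls with RNAi supports circulation, and I'd confirm it in cleanly drawn hemolymph against recombinant standards before calling it major. A band unaffected by knockdown is probably cross-reactivity.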